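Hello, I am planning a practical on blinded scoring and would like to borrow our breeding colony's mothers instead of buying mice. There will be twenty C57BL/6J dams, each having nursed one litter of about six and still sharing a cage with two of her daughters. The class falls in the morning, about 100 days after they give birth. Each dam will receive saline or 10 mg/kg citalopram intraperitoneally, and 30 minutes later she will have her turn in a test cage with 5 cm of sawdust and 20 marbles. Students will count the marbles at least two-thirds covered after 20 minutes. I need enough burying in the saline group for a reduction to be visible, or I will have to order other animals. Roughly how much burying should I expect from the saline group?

Burying is mostly a by-product of digging, and adult C57BL/6J mice generally dig readily in 5 cm of loose sawdust. For ordinary females, we might expect about half the marbles to be covered in 20 minutes, so what matters is whether these mothers should differ.

Pregnancy and nursing alter digging and nest building, but with weaning at around three weeks, those hormonal states are long past. A lasting effect of motherhood is possible, although we have no firm basis for predicting a collapse in burying. If they were first mated as young adults, they will be about six months old, too young for frailty to matter. Living with their daughters spares them isolation, and with no male present there is no new pregnancy to consider.

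Could the procedure suppress the baseline? Morning is their resting phase under normal lighting, but fresh bedding in an unfamiliar cage usually rouses mice to dig. A saline injection may dampen that somewhat, though they have 30 minutes to recover. A crowd of students is harder to dismiss, because mild novelty encourages digging while stronger disturbance can make a mouse freeze. Very vigorous digging can also uncover marbles again, but that tends to flatten high scores and would hardly leave us near zero.

We also need the drug to move the count in the right direction. Citalopram at 10 mg/kg usually reduces burying without much sedation, so ten dams per group should give us a reasonable chance of seeing a difference, even if it misses statistical significance.

I would borrow the dams and expect a saline mean of about 10 of the 20 marbles, plausibly 6 to 14, with individuals ranging from almost none to nearly all. I am fairly confident that this leaves room for a visible reduction, though less sure of the number, which depends on the bedding. We should run the test somewhere quiet and bring the students in to count once the mice are out.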